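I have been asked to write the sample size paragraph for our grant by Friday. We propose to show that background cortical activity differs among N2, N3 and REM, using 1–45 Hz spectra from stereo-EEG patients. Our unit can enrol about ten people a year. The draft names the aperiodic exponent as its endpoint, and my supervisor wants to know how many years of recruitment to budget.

The endpoint needs changing before I calculate anything. These spectra usually bend, so I will fit log10 P = b − log10(k + f^χ). In that model χ hardly moves among the three stages. Borrowing an effect size from broadband slopes, steepest in N3, or 30–45 Hz slopes, often steepest in REM, would promise a difference we are unlikely to find. What moves is the knee frequency, k^(1/χ), so that becomes our primary outcome.

Assuming normality and equal variances, I can convert Cliff's δ using d = √2·Φ⁻¹((δ+1)/2). Roughly, I expect d near 2 for the lower knee in N3, perhaps 1 for REM over N2, and almost zero for χ. Those are tentative regional figures, especially REM versus N2, so I should discount them for patients.

If I assume a standardized paired difference of 0.6, then 80% power at two-sided 0.05 needs about (2.8/0.6)² + 2, or 24 patients, before multiplicity and dropouts. I will budget at least three years, check my assumption against archived recordings, and prespecify an equivalence margin for χ.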